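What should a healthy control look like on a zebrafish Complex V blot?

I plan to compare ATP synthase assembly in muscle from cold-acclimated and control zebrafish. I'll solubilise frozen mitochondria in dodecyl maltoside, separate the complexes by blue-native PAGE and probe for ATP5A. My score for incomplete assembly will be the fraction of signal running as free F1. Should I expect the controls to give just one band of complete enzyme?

Best answer: You may see two bands even if your fish assemble the enzyme perfectly well. Some dodecyl maltoside extracts of frozen mammalian material, HeLa S3 cells among them, give a separate F1 band on blue-native gels, probably because Coomassie G-250 detaches some F1 from Fo. Whether zebrafish muscle does this is something to check. Any F1 released by the method would go straight into your score and make assembly look worse than it is.

If your pilot shows free F1, do the following.

1. Divide that extract in two. Run one half by blue-native PAGE and the other alongside it by high-resolution clear-native PAGE.
2. Follow the clear-native recipe in full. Leave out Coomassie, use a clear-native cathode buffer with mixed anionic and neutral detergents, and add one-tenth volume each of 50% glycerol and 0.1% Ponceau S to the sample.
3. Use 3–12% gradient gels with a 3% stacking gel, and load the same amount of protein on each, between 5 and 10 µg.
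4. Probe both blots with an ATP5A antibody that recognises the fish protein. An Fo antibody cannot see free F1.
5. Divide the F1 signal by the holoenzyme signal within each lane, and compare the two ratios.

A lower ratio on the clear-native blot points to an artefact of blue-native conditions, though it won't tell you which ingredient is responsible. Similar ratios point to the muscle itself, or to how you froze and extracted it, so don't dismiss the band in advance.

Do this before committing the rest of your samples. If the band depends on blue-native conditions, try the complete clear-native method first for the acclimation comparison.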